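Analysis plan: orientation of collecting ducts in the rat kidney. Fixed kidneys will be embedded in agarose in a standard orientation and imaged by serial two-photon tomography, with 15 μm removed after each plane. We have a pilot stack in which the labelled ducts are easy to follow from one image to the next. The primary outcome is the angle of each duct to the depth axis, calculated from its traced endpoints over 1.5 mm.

Angles will be calculated only after correcting lateral drift. Adjacent planes can agree closely while the ends of a stack differ by a few hundred microns, mainly along one axis. A steady 2 μm per cut would tilt a vertical duct by nearly 8°. Registering on tissue cannot distinguish this from real obliquity, so the pilot will serve only for tracing practice.

New blocks will contain fluorescent agarose beads about 90 μm across, a few hundred per plane. Every cross-section of a sphere has the same lateral centre, so movement of that centre measures drift.

We will fit each centre and its uncertainty σ, match beads between consecutive planes by nearest neighbour, and retain those seen in at least two physical sections. For bead b in planes i and j, the residual is r = (x_bi − x_bj) − (d_i − d_j). All offsets d will be solved together by minimising Σr²/(σ_bi² + σ_bj²), with the first fixed at zero. We will repeat this for y and subtract the offsets from the traces. Acceptance requires that held-out beads show no systematic lean.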